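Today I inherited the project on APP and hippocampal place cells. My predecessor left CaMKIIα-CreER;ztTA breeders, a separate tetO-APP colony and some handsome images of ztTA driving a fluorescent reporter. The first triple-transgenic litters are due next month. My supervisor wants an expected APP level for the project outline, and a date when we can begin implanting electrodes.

A quick estimate from those images would promise overexpression in mice that may make no human APP. Despite its CAG promoter, ztTA can be silent with neuronal CreER and tetO-APP. I will write "near endogenous until measured" and request ROSA-LNL-tTA, which should give two- to threefold, plausibly enough for circuit work.

The failure is unexplained and could be colony-specific, so our litters deserve a test. I need about four mice each of nontransgenic, responder only, converter plus responder, and heterozygous triples with and without tamoxifen. After checking tolerability, I will give eight-week-olds 180 mg/kg intraperitoneally for five consecutive days and collect brains two weeks later.

A 6E10 blot with a positive lysate will show whether human APP is present, and untreated triples will show any leak. With Y188, I will divide APP/GAPDH by the nontransgenic mean, where 1 means nothing added. If the triples are blank, I will switch converters and repeat the test. Surgery gets a date once a complete cross expresses.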